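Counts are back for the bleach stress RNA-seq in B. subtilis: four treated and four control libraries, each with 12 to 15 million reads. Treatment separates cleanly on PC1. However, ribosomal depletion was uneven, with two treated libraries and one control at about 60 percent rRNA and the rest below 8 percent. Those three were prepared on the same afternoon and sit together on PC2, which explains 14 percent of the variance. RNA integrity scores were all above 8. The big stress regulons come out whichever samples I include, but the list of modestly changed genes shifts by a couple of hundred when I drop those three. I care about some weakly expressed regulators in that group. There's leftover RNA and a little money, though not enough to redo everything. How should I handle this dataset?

I'd spend the money re-depleting and resequencing those three from leftover RNA, adding one good control sample as a batch reference if affordable. They have only 5 to 6 million useful reads each, which hurts weak genes most.

- Meanwhile, keep all eight, remove rRNA counts before normalising, and fit batch plus treatment in DESeq2. Both batches contain both conditions, so this works.
- Compare your regulators' fold changes with and without the three. Dropping them leaves only two treated samples, so much of the list shift may be lost power.
- If new preps cost too much, sequence the existing three deeper and keep the batch term.

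Save a little for RT-qPCR of the key regulators, ideally from fresh cultures, and don't count remade libraries as extra replicates.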